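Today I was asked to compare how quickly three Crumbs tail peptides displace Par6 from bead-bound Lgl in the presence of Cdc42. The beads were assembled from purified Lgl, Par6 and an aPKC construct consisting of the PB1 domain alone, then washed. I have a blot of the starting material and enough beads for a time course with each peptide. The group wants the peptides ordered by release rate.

Do these beads need ADP first? That matters when washing leaves a stalled kinase apparently empty, so added ATP drives release without waiting for the ADP departure that regulators seem to accelerate. But this aPKC is just PB1. It has no kinase domain, hence no ATP pocket and no phosphorylation step to bypass. I am measuring ordinary displacement.

I will add Cdc42 and each peptide straight to the washed beads, sample over time, normalize Par6/Lgl to time zero, and compare initial slopes against a control without peptide.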